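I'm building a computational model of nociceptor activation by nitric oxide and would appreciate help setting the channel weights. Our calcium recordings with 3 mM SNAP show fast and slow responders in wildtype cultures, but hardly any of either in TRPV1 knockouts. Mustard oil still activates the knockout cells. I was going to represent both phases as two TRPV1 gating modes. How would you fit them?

Hold off fitting, because the slow phase may belong to TRPA1. Its SNAP sensitivity can collapse after TRPV1 deletion even when mustard oil works. Record amplitudes and responder fractions in wildtype cells under 1 µM BCTC or 100 µM AP-18. If only AP-18 removes the slow phase, assign it to TRPA1. Then sensitize knockouts with forskolin and m-3M3FBS; recovery would favor modeling TRPV1 as supporting that phase. Verify this for each agonist you model, since evidence is slim, reports vary, and lidocaine and hemin responses often survive deletion.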